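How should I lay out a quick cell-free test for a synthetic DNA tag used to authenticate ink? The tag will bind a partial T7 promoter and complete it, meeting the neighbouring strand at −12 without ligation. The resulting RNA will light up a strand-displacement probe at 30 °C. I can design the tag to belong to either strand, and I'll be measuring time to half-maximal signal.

That unligated junction is a nick, and its strand affects your speed. Make the tag the upstream piece of the template strand, leaving the non-template strand continuous. Although protecting the strand the polymerase reads seems sensible, a non-template nick slows transcription and roughly doubles the response time.

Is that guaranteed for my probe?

No. The effect holds at −12 and 30 °C, but your transcript needs checking. Compare time courses for both layouts with one enzyme batch, including intact-promoter and tag-free controls. Plan on using the template-strand tag.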